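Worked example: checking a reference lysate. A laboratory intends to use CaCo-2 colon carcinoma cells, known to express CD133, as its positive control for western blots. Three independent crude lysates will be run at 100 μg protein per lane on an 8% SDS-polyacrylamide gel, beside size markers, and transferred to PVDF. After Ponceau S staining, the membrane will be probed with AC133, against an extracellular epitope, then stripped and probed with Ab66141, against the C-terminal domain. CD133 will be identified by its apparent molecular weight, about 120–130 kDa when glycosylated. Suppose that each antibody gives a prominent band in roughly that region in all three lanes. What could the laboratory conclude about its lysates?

The obvious reading is that all three lysates contain CD133, since a prominent band appears at the expected size in a cell line known to express it.

Size alone does not identify a protein, and 100 μg of crude lysate contains many others near 120–130 kDa, so the band could in principle be a cross-reaction. For that to explain the result, however, antibodies against two separate parts of CD133, one extracellular and one cytoplasmic, would both have to bind something unrelated, and both false signals would have to fall just where CD133 runs. They would also have to dominate in cells that make plenty of the real target. That is a very unlikely set of coincidences, and a knockout control is not needed to dismiss it for this purpose.

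The straightforward reading holds. The lysates contain CD133 at the size expected for the full-length, glycosylated protein, it is detected reproducibly across independent preparations, and they are suitable positive controls for western blots with either antibody.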